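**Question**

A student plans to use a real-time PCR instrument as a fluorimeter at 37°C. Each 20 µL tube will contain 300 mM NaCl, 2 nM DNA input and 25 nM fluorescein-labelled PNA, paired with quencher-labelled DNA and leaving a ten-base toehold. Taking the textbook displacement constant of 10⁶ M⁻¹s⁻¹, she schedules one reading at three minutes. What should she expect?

**Model answer**

The constant describes a different chemistry from the one being timed. Benchmarks absorb the properties of their original subjects, and pull predictions towards them. In neuronal imaging, amplitude norms from an older calcium indicator can make healthy animals look impaired with a faster one, probably in part because its brief flashes fall between frames.

Here the benchmark is all-DNA exchange, which predicts near completion. The PNA reaction will probably be far from finished, so she would underestimate her input.

At this temperature and salt, DNA displacing DNA from PNA gains speed right through ten toehold bases, without the familiar plateau at six, yet only approaches 10⁵ M⁻¹s⁻¹. She should keep all ten and expect about a third of the final signal or less. Using t90 ≈ 2.3/(kR), with R the reporter concentration, 90% takes 15 minutes optimistically, or 51 at 3 × 10⁴ M⁻¹s⁻¹. Directly attached labels may change this, so she should read every 30 seconds for at least an hour and establish the endpoint independently.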